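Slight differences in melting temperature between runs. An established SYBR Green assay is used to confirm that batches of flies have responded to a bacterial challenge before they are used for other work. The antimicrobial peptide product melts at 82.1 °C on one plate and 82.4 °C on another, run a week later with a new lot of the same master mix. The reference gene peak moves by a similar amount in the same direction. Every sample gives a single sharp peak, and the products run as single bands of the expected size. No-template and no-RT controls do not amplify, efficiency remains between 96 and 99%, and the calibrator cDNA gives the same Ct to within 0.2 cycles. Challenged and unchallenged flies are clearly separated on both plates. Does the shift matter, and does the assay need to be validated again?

No, the shift does not matter, and the assay does not need revalidating. A difference of 0.3 °C is within ordinary variation between runs and reagent lots. Small differences in salt, magnesium or dye concentration change melting temperature, and both products moving together fits that explanation. The single peaks, correct bands, clean controls, stable efficiency and matching calibrator already amount to a successful check of the new lot.

Record the lot number and new melting temperatures, and carry on using the assay. Compare sample peaks with the calibrator on the same plate, and investigate only if a second peak or shoulder appears, one product shifts by a degree or more on its own, or the controls drift out of range.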